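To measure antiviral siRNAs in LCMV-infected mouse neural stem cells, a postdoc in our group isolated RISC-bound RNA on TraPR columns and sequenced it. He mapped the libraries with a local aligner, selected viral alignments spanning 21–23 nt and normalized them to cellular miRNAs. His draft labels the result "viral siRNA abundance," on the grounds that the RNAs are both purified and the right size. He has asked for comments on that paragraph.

Neither ground is sufficient. RISC purification retains short LCMV RNAs that probably come from mRNA 5′ ends and can form without Dicer. They begin with a non-templated G, and although most are 20 nt long, some reach siRNA size. His aligner clips that G, so his aligned spans also understate their length by one base.

He can work from his local alignments, provided the reference ends are complete and multimappers were kept and counted once. He should first add up to three clipped bases back to each length. At all four segment ends, he should then mark reads with the added 5′ G, which is stored as a trailing C in reverse alignments and may already be in the reference. Masking the ends would be a mistake, as probable Dicer products gather there.

The paragraph should give 21–23-nt viral reads per million miRNA reads both without and with the marked class, because exclusion is a precaution of uncertain effect. The label should read "candidate siRNA-sized reads" unless both strands peak near 22 nt.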